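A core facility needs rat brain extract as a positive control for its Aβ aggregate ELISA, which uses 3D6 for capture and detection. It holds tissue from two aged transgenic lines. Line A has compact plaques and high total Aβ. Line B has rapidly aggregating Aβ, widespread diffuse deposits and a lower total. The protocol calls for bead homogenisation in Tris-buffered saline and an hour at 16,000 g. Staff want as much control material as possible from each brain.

**1. Why might line A disappoint?**

Its dense cores should mostly pellet. Line B's loose deposits probably disperse into fragments that remain suspended at 16,000 g, so B could give more signal.

**2. Would that mean B has more small oligomers?**

No. Rapid aggregation can deplete them, and at 100,000 g the ranking could reverse.

**3. How should staff choose?**

They should pilot both, since the expectation rests on limited mouse evidence. They assay dilution series before and after a further 100,000 g spin, then rank the 16,000 g extracts by volume multiplied by the dilution factor that gives their target signal.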